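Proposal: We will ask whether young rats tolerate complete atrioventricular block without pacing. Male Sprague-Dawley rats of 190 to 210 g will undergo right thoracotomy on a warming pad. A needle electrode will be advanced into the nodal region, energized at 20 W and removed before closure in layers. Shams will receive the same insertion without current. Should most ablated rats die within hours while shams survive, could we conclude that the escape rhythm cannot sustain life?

Review: Switching on the current changes both the target and the way the tool leaves the body. Cold metal slides out of tissue, whereas metal that has coagulated its surroundings can bond to them and pull them apart. An unpowered control misses that second injury.

Your ablated rats would therefore risk a torn heart as well as a slow one, while your shams would have only a puncture. Deaths from hemorrhage would be charged to bradycardia, and you might declare pacemakers essential for animals that can live for weeks without them.

An energized needle tends to stick in rat myocardium and cause fatal bleeding on removal, and you can obtain lasting block without inserting one. Set a polished, blunt 0.8 mm tip on the surface between the aortic root and the neighbouring fat pad, and apply 20 W for 5 seconds in coagulation mode. Keep off the aorta itself, which a 2 mm tip usually touches, with fatal results. Give shams the same contact without power. Needles do work in some hands, so check the cause of any losses in yours: record the ECG for the first two hours, and examine every rat that dies for blood in the chest.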